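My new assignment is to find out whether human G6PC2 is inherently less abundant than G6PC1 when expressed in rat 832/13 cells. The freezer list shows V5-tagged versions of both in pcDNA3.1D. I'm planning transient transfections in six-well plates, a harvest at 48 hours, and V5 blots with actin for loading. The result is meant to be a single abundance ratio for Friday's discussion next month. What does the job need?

It needs some cloning first. In these cells, pcDNA3.1D leaves G6PC2 far below G6PC1, so the freezer stocks alone would give me a lopsided ratio that I might mistake for a property of the enzymes. More replicate wells would only make that number more precise.

The fix for this pair is pJPA5. It lifts G6PC2 a great deal and G6PC1 a little, bringing them to about the same level. Since both respond, I have to move both, and the V5 tags must stay exactly as they are.

I'll transfect the two new constructs side by side, using two independent preps of each. The old pair can go on the same plate so that the group can see how much the answer depends on the backbone. I'll run serial dilutions of the lysates, because a saturated G6PC1 band would distort the comparison. Then I'll divide each V5 signal by its actin signal and calculate G6PC2 over G6PC1 within each vector.

I'll bring two ratios to the discussion, each labeled with its vector, and use pJPA5 for the work that follows.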